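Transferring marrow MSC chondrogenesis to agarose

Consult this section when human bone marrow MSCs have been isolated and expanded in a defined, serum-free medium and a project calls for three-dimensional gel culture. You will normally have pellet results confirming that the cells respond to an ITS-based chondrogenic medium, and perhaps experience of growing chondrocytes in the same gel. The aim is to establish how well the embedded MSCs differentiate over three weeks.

1. Do not carry the pellet formula over unchanged. It may leave MSCs dying in agarose within ten days, even where embedded chondrocytes thrive.
2. Include 5 mL of defined expansion medium in each 100 mL of finished induction medium, holding all other supplements at their usual concentrations. This is the decisive step, because it keeps the cells viable and able to become chondrocytes.
3. Use that mixture until day 21, renewing it once a day for the opening three days and every second to fourth day thereafter. Avoid swapping in albumin-containing ITS+ untested, as the source of protection is unknown.
4. Keep some unsupplemented gels, and compare both sets by live/dead staining at roughly day 10. Leave them undigested, since cell recovery may add deaths of its own.
5. Titrate around 5% if your expansion medium is anything other than SPE-IV. The practice rests on one laboratory's experience with that product.
6. Verify conversion by staining for procollagen IIB inside the cells, excluding dead ones. Extracellular collagen II can still be absent at three weeks.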